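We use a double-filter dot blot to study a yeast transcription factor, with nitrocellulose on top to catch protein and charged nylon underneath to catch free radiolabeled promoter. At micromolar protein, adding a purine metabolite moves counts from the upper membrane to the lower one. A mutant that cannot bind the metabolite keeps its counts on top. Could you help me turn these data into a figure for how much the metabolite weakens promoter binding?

Your upper membrane catches aggregates as well as soluble complexes, and they make identical dots. A metabolite that prevents aggregation would therefore send DNA to the nylon even if affinity hardly changed. Either action requires metabolite binding, so the mutant leaves the question open. Separate the two pools before filtering.

1. Prepare reactions with equal DNA, with and without metabolite. Include DNA-only tubes and a series with unrelated DNA.
2. Count an aliquot, centrifuge the rest, and count an equal volume of supernatant. The difference estimates insoluble probe.
3. Filter the supernatant. Express insoluble, retained and free counts as fractions of the DNA-only input, correcting for volume and background.
4. See which pool supplies the freed DNA. Falling soluble retention suggests release. A shrinking pellet with steady retention suggests solubilization, especially if unrelated DNA behaves similarly.
5. If much material pellets, reduce protein or change salt or detergent. Then run full titrations in cleared solution, for example by thermophoresis with fluorescent DNA, using buffer, saturating metabolite and a nonbinding analogue.

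Report Kd with metabolite over Kd without. Call it weakening only if it clearly exceeds the analogue's ratio and your replicate uncertainty.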